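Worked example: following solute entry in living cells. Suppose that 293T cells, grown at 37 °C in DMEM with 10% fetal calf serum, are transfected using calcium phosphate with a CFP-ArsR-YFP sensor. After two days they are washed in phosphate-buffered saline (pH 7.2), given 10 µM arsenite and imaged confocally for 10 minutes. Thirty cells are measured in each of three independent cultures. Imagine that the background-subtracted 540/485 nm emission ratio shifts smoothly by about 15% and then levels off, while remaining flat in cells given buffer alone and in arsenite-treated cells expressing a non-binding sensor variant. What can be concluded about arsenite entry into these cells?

The sensor is made inside the cells and has no export signal, so arsenite must cross the plasma membrane to reach it. Binding to ArsR then changes the spacing or orientation of CFP and YFP, altering energy transfer and hence the emission ratio. Taking a ratio largely cancels differences in expression and cell thickness.

Could something other than binding produce a smooth 15% shift? YFP is sensitive to pH and chloride, and the two fluorophores bleach at different rates, so ten minutes of imaging in saline could conceivably cause drift. However, bleaching or the change of medium would also affect cells given buffer alone, and their ratio stays flat. If arsenite disturbed cell pH or acted on the fluorophores directly, the non-binding variant would respond, and it too stays flat. The shift therefore requires both arsenite and a working binding site. Its appearance in three independent cultures also makes a peculiarity of one transfection unlikely.

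The timing is chemically reasonable. At pH 7.2, arsenite is almost entirely uncharged As(OH)₃, since its first pKa is about 9.2. This small molecule can pass through membrane proteins such as aquaglyceroporins, making entry within minutes plausible. The levelling off means that sensor occupancy has become steady, and the time course describes how quickly that occupancy is reached.

We conclude that arsenite supplied at 10 µM enters living 293T cells and binds the intracellular sensor within minutes, with the response reaching a plateau during the ten-minute recording.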